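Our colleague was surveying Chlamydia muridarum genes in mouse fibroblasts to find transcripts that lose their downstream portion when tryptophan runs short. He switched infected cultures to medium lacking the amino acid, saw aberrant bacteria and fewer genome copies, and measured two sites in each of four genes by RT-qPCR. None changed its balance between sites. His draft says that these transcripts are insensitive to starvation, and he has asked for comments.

Removing tryptophan and checking for stalled growth is the customary design, but it cannot show that starvation was severe enough to cause polarity. In C. trachomatis L2, withdrawal can produce persistence and roughly 100-fold trpRBA induction while missing the ytgCR polarity that harsher treatments reveal. Leftover host tryptophan may keep enough tRNA charged, although that is an inference.

He should add an arm with indolmycin in tryptophan-free medium, piloting around 120 µM, and retain fed and vehicle arms. He also needs a control for polarity itself. A drop in ytgD:ytgA relative to fed cultures is a sensible candidate, but the supporting evidence is narrow and comes from L2. He must verify it in C. muridarum, ideally with L2 RNA as a reference. Interferon-gamma offers confirmation only in host cells that respond by degrading tryptophan, which he cannot assume of mouse fibroblasts.

Once the control responds, he can compare 2^(Ct5′ − Ct3′) across arms. Until then, the draft should say that no polarity was detected with medium withdrawal alone.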